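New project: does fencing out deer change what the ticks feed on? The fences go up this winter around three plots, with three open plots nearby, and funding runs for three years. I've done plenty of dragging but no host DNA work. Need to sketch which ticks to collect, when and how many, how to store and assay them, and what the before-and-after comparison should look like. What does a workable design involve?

Use a before-and-after comparison of paired fenced and open plots, testing questing nymphs individually for remnants of their larval meal. I'm assuming Ixodes or lone star ticks. The key is the lag: next spring's nymphs mostly fed before fencing, so they provide your baseline, and years two and three show the effect.

- Collect now if ticks are active, then drag fixed transects three or four times during each nymphal peak, covering about 750 square meters per plot per visit. Record density, stay at least 20 m inside the fences where possible, and keep adults separately.
- Report any host found in an adult as a larval or nymphal meal, stage unresolved. Larval host DNA can survive both molts, so even a lone deer signal could predate the fence. This may not hold for every species or assay, so check it in adults reared on different hosts at each stage if you can. To identify nymphal hosts, collect feeding nymphs from animals.
- Aim for 100 nymphs per plot per year, or 1,800 overall. Budget for only about half yielding a host. That should reveal large shifts, but three plot pairs will miss subtle ones.
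- Use gloves and clean forceps, and store ticks singly at minus 80 °C, or in 95% ethanol at minus 20 °C. Before extraction, wash briefly in 1% bleach, rinse and crush thoroughly. Include one blank per 12 ticks, and mix plots and years across batches.
- Use qPCR targeting host retrotransposons for deer, mice and other likely hosts, ideally with an experienced lab. Vertebrate 12S metabarcoding is better for finding unexpected hosts, but usually identifies fewer meals. Pilot 50 to 100 ticks first, alongside some of known feeding history.
- Analyze deer-fed versus other identified nymphs with a binomial mixed model, testing the treatment by period interaction with random effects for plot and plot-year. Plots are your replicates. Report identification rates too.

Estimate the density of nymphs fed by each host as well as the proportions, because losing deer-fed ticks raises the rodent share even if rodents feed no more ticks than before. Fences of several hectares work best, since small mammals carry ticks into small exclosures. Finally, run cameras to catch breaches and trap small mammals each summer, as their larval burdens give you an independent check if DNA recovery disappoints.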